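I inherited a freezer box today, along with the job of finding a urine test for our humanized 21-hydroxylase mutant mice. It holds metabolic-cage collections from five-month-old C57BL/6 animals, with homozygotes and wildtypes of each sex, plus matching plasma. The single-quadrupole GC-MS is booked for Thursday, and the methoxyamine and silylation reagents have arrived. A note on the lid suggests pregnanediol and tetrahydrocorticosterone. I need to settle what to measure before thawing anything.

I can see why someone suggested pregnanediol: with no adrenal CYP17A1, these adults pile up progesterone. But that borrows human downstream metabolism, and mice add more hydroxyls, characteristically at position 6. What I really want, in males and females alike, is tetrahydroprogesterone with three more hydroxyls, probably at 6, 11 and 16.

So Thursday's runs must be full scans, with genotypes compared within sex and unidentified peaks left in. For one ketone and four hydroxyls, I calculate a derivative mass of 366 + 29 + (4 × 72) = 683. I'll look for predicted fragments at m/z 652 and 562, then examine the entire spectrum and retention index, since tetrahydrocortisol has the same formula. Only then will I pick monitoring ions.

Tetrahydrocorticosterone can back up the female results. It can't sort the males, because even wildtypes give no detectable signal.

I have no authentic standard, so I'll report a tentative identity and semiquantitative levels. The marker's track record is also narrow. I'll set cutoffs for each sex, check against progesterone in the matching plasma, and try them on fresh genotyped litters.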